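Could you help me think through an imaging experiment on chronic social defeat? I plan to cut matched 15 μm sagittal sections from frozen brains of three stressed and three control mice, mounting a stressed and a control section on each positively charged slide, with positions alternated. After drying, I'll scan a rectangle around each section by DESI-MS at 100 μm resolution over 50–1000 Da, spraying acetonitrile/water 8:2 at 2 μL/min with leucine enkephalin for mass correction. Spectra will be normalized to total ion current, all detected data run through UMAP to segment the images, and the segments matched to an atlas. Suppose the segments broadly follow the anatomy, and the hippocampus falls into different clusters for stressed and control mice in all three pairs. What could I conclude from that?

Your signal starts as metabolites and lipids in the living brain, and the first place it can change is dissection. Labile metabolites shift within seconds to minutes, and some change further during thaw-mounting and drying. To explain your result, though, handling would have to differ consistently by group and affect the hippocampus particularly. With matched collection, shared slides and alternated positions, that is unlikely, as is instrument drift.

Next, the spray extracts only the accessible, readily ionized molecules, along with solvent ions, slide contaminants and leucine enkephalin. Your rectangles include bare glass, and all of this enters UMAP. Could background create the split? Bare glass differs so much from tissue that it should form its own clusters, with mixed pixels mainly at edges and tears. The hippocampus is internal and many pixels across, both sections share the background, and your segments follow anatomy. Background is therefore an unlikely explanation for three consistent splits.

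Finally, normalization makes each intensity a share of the total, so one abundant lipid rising lowers everything else. UMAP can also separate modestly different spectra sharply. Both limit interpretation without making the difference spurious.

Provided the sections were clustered together and the same groupings recur across pairs, you could reasonably conclude that social defeat is associated with an altered relative hippocampal ion profile in these mice. The clusters alone don't give its size, molecular identity or behavioural role, or show that other regions are unchanged. Next, compare hippocampal mean spectra per mouse, confirm that the distinguishing ions are tissue-derived, and identify them by MS/MS.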